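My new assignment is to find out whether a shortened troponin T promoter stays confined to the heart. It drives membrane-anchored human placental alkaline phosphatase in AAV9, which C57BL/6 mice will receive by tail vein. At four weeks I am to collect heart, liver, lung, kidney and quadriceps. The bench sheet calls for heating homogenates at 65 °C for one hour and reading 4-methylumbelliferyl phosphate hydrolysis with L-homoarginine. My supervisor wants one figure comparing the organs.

I must add several vehicle-injected mice and process all their organs, above all the kidneys, alongside the treated ones. Mouse kidney can keep high endogenous phosphatase activity despite both suppression steps. If I credited all of it to the reporter, a tight promoter would look leaky, and neither buffer wells nor other organs would warn me. The evidence rests on few animals and gives no figure for the background, so I have to measure it here.

At harvest I will divide each organ, keeping one piece for the enzyme assay, freezing some for nucleic acids, and fixing the rest. I will stain the fixed tissue whole and in sections, together with vehicle tissue and a known positive.

Next I will turn reaction slopes into enzyme amounts with a placental phosphatase standard curve and normalize to protein. For every organ, net activity equals the treated mean minus the vehicle mean, reported with a confidence interval. A wide kidney interval could conceal weak expression.

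I am setting my kidney rule now. An excess over vehicle counts as expression only with supporting staining or reporter mRNA. Similarly high readings in both groups with negative staining mean background, in which case I will exclude kidney from the comparison and explain that in the legend. If the controls fall through, I will write that renal expression could not be determined because endogenous activity can persist in this assay. None of this lets me dismiss a lung or muscle signal when the matching controls are low.

For silent organs, especially liver, I will run qPCR for vector genomes. Finding genomes without expression supports promoter restriction, while finding none means the promoter was never tested there.

Finally, I will confine the conclusion to AAV9 given intravenously at our dose, since another route or dose could reveal expression elsewhere.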